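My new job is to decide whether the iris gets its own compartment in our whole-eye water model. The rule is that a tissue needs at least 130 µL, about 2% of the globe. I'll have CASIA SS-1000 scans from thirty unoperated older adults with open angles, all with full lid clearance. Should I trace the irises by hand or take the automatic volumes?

Lids hiding part of the iris would be the usual concern, but these scans will be unobstructed.

I would still be trusting software with poorly defined borders, where it can consistently leave material out. For the iris it drops about 3-3.5 µL at the root and pupil margin, probably because of pigment and weak contrast with the lens. That could change a decision if the value lay near the cutoff.

But a human iris occupies only about 30-50 µL. Even a generous extra 8 µL leaves it under half of our threshold, so tracing cannot change the answer. I'll take the automatic volumes as they are and apply the rule.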